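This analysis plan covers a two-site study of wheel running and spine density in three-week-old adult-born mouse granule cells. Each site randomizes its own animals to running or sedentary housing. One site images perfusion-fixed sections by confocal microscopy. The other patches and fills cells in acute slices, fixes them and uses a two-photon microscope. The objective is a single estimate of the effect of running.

Pooling all densities is the natural first move, but young granule cells filled in slices can read about 45% lower despite intense labeling. Spine gains in unpatched CA1 slices are no guide here.

Because the reduction appears proportional, we will calculate each site's running-to-sedentary ratio from animal means. If the ratios are compatible, we will average their logarithms with inverse-variance weights and exponentiate the result. Absolute densities will remain separate. Proportionality has only limited support, so we will report both ratios with confidence intervals and withhold the combined estimate if they conflict.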